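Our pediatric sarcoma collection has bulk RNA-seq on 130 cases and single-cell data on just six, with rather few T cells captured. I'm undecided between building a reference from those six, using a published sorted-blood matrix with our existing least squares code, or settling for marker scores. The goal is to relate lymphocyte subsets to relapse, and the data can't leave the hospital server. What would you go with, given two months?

I'd go with marker scores as the primary analysis. Six cases with few T cells won't give dependable subset profiles, and a blood-only matrix can assign sarcoma expression to lymphocytes. MCP-counter runs locally in R and scores T cells, CD8 cells, cytotoxic lymphocytes, NK cells and B lineage. Copy its gene lists onto the server beforehand, since it fetches them online by default. The scores compare patients, which suits your question, but aren't cell fractions.

Use the single-cell data to flag markers expressed by tumor or stroma, and run your least squares code as a sensitivity check with subsets merged. A custom reference becomes worthwhile only if public data from matching sarcomas supply a few hundred cells per population across several patients.

Spend two weeks on quality control and fixing three or four scores before looking at outcomes. Over the next month, fit the models and, if possible, stain 20 to 30 cases for CD3, CD8 and CD20. That leaves two weeks for checks and writing.

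Model time to relapse by Cox regression with continuous scores, stratifying by histology and adjusting for metastatic status, allowing roughly one parameter per ten relapses. Histology is the big trap, since it drives both infiltration and outcome. Stick to pretreatment samples where possible, and if subset markers are barely detected, report total T cells.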